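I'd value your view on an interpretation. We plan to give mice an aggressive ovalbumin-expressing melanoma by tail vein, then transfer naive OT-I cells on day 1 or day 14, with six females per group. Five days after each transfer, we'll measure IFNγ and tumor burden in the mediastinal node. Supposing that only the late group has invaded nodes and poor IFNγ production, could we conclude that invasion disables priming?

Your groups differ both in the condition you care about and in time since setup. Whenever those move together, the fading of a setup effect can pass for the arrival of something harmful. Your early group meets freshly injected, dying cells, which may activate antigen-presenting cells. Your late group lacks that help, so you could blame invasion for a failure that preceded it.

Indeed, small established lung nodules can activate naive CD8 cells in tumor-free nodes without producing many IFNγ-positive effectors, even when the tumor is stable. Day 1 is the exception, probably because of the injection. Results differ among laboratories, so find out whether this holds for yours.

Add a day 7 transfer, unchallenged recipients, and a stable line that doesn't invade nodes. Measure CD69 at 24 hours and keep the five-day interval for IFNγ. Test nodes by quantitative PCR for a tumor transcript at both transfer and harvest, because an aggressive line can invade in between. If CD69 is normal and IFNγ is low in nodes that stay clear, invasion isn't required.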